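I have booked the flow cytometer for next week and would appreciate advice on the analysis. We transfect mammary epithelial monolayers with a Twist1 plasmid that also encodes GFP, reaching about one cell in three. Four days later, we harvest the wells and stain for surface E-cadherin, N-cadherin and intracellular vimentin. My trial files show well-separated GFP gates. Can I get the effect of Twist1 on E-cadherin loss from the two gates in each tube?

You will need additional tubes from separate wells given the GFP-only plasmid. Although the cytometer reads cells singly, yours have spent four days touching and sharing medium. The GFP-negative gate could therefore contain much of the response. If those cells lose more E-cadherin than the expressers do, comparing gates would suggest that Twist1 preserves E-cadherin when the culture as a whole is losing it.

1. Plate test and control wells at equal density, and aim for equal transfection efficiency.
2. Collect floating cells along with attached ones, since responders may have let go. Harvest all wells identically, with a method that preserves surface cadherins, and include a fixable viability dye.
3. Keep staining and instrument settings constant. Gate live single cells, then divide them by GFP.
4. Set one E-cadherin-low threshold from the control wells. Calculate L, the number of low cells divided by the number counted, for all cells and for each GFP gate.
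5. Calculate L(all, Twist1) − L(all, control). This is your headline result.
6. Calculate L(negative, Twist1) − L(negative, control) for the neighbors, and L(positive, Twist1) − L(positive, control) for the expressers. The latter includes any influence of the cells around them. Do not substitute a ratio of gate ratios, which still uses the exposed cells as a reference.
7. Repeat these comparisons for vimentin-high and N-cadherin-high cells, because a partial transition can leave E-cadherin in place.
8. Obtain every difference once per independent transfection, and let the spread in a pilot determine how many you perform.

Flow cannot show where a cell sat or whether its E-cadherin was at junctions, so image parallel wells if you need that information.

A shift in the negative gate would only suggest signaling between cells, because plasmid loss over four days could produce it too. To settle this, coculture each set of transfectants with dye-marked cells that were never transfected, and gate on the dye.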